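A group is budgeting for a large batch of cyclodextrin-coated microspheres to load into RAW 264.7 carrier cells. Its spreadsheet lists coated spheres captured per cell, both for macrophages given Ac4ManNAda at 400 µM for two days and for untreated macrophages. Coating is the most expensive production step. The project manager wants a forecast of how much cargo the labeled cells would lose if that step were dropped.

Start with what produces each count. Untreated cells capture a baseline amount, B. Labeling adds recognition, R, but also activation, A, because adamantane stimulates these macrophages without cyclodextrin. CD11b climbs, and CD86 and F-actin approach lipopolysaccharide-induced levels, although nitric oxide is not induced.

Assuming the contributions roughly add, the counts are as follows.

Untreated cells with either sphere give about B.
Labeled cells with plain spheres give B + A.
Labeled cells with coated spheres give B + A + R.

The spreadsheet's difference is therefore A + R. Dropping the coating loses only R, so that difference can overvalue it.

Offer both sphere types to one labeled batch and calculate the forecast as fractional loss = (coated capture − plain capture) / coated capture. Preblocking coated spheres with amantadine should erase much of R.

Estimate A as labeled minus untreated capture of plain spheres. Its mechanism is unknown and the evidence is limited, so check its source by pretreating cells with amantadine (up to 800 µM) or ManNAc (2 mM). If markers and capture rise only with amantadine, the tag is implicated.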